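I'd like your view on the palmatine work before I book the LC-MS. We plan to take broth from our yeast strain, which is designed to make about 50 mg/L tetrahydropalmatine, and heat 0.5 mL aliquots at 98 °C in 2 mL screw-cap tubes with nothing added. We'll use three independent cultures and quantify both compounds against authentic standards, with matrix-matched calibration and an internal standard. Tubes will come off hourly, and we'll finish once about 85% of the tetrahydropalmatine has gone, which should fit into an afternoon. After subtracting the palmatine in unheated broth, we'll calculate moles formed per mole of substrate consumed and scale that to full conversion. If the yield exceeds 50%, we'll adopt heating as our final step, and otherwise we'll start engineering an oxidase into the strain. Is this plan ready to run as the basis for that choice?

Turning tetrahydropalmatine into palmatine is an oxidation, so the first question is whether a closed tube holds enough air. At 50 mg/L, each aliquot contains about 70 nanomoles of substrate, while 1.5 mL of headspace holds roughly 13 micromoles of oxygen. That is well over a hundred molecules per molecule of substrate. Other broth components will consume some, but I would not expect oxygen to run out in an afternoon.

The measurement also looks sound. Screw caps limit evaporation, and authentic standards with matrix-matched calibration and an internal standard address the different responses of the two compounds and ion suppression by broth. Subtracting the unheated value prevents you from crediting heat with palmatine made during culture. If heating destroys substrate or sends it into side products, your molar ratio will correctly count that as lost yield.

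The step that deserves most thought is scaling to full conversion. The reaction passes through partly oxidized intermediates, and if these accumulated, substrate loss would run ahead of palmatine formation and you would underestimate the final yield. Does anything in your plan establish that they won't accumulate? The conversion removes four electrons, and tetrahydropalmatine vanishes from your assay once the first two have gone. With only air as the oxidant, nothing guarantees that the second step keeps pace, so your stopping rule times only the first.

Suppose that of 100 starting molecules, 15 remain, 25 are palmatine, 50 are partly oxidized and 10 are destroyed. You would calculate about 29% and start engineering an oxidase, although further heating might deliver 75%. Hourly samples could show the ratio climbing, but an afternoon would not tell you where it ends. I can't say how large the lag will be in your broth, only that it could reverse your decision.

So the plan is not ready until you change the endpoint. Prepare enough tubes to sample through two days, and stop when palmatine no longer rises beyond replicate error between samples many hours apart. Then apply your 50% threshold to the net palatmine actually measured per mole of starting substrate.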